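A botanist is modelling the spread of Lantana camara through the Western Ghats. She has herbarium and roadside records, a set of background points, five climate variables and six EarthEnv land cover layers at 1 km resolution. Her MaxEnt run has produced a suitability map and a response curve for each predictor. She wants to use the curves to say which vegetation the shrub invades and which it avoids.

EarthEnv scores arise from merging several classified maps, so they combine actual cover with agreement among sources.

Imagine, for simplicity, four equally weighted maps. If all call a pixel forest, forest scores 100. If they call it forest, shrub, grass and cropland, each scores 25, exactly as for a real four-way mixture. Disagreement therefore keeps every score modest, and a plant recorded in disputed pixels can seem to avoid nearly every class.

Because spreading the total lowers its largest share, certainty can be measured as C = max(p1, ..., pK), where each p is a class score. Use all land classes, including unmodelled ones, and omit open water.

It follows that she should read her curves together, map C beside suitability, and compare C at presences with its background distribution, since no established cutoff exists. If suitable sites have low C, she should claim neither avoidance nor edge preference. Mosaics, vegetation fitting no class and mapping errors all lower C, and separating them takes field data or independent, finer imagery. High C with a positive response to a plausible class would make a habitat reading safer.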